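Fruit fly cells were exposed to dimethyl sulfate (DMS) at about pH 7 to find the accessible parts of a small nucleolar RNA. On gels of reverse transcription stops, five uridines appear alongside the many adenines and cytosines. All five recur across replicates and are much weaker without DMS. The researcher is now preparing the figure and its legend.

**1. Should the figure omit the uridines?**

No. They may be pseudouridines, which apparently react more readily with DMS. Show them, excluding them only from folding restraints.

**2. Can the legend attribute them to unusual structure?**

It cannot yet, because modification could produce the same bands. Call them possible pseudouridines, with local environment as the alternative.

**3. What would distinguish these explanations?**

Experience varies between labs, so check directly. React DMS-free RNA with the carbodiimide CMCT, remove ordinary G and U adducts with alkali, and map stops. Those absent from a CMCT-free control support pseudouridine.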